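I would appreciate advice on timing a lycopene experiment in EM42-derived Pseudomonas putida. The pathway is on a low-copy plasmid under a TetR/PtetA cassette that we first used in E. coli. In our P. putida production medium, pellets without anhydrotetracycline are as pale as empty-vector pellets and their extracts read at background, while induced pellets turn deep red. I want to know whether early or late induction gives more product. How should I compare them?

Run a straightforward induction time course. Such a comparison fails when a cassette loses regulation on transfer, as TetR/PtetA on low-copy pSEVA221 can in this lineage, leaving cells almost fully on before anything is added. That rests on little evidence, and other labs see varied induction from similarly named designs, so each construct needs checking. Your background-level uninduced extracts and red induced pellets already provide that check. Your plasmid switches in your strain.

1. Start three independent precultures and divide each among flasks at the same starting density.
2. Add your usual dose in early, middle or late exponential phase, keeping one flask uninduced.
3. Harvest at the same total culture time, and record biomass.
4. Extract equal culture volumes away from bright light, and measure lycopene against a standard, subtracting the empty-vector reading.
5. Compare product per litre and per unit of biomass, and choose the schedule that best serves your goal.

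You can read reproducible differences as effects of induction timing. Repeat the uninduced comparison if you change the cassette, backbone or strain.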